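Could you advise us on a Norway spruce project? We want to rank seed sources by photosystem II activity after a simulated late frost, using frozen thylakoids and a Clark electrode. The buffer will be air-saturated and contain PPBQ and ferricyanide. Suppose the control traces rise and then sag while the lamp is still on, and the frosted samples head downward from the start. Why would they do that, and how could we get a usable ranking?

Freeze-thawed spruce thylakoids can consume oxygen in the light, acceptors notwithstanding. A trace falls whenever consumption outruns production, so your frosted samples could still have working PSII. The mechanism is unresolved. It may involve flavodiiron proteins at photosystem I, or Mehler chemistry.

Nitrogen purging is an established remedy in Scots pine, so test it before relying on it in spruce. For every treatment, controls included, run a few pairs of air and purged aliquots with acceptors in both. To purge, bubble nitrogen to zero oxygen, add thylakoids, bubble back to zero, then seal and illuminate. Lower or falling traces in air point to oxygen interference.

Watch the electrode membrane, because spruce thylakoids can stick to it and defeat the assay. In that event, membrane-inlet mass spectrometry with 10% H₂¹⁸O is a workable alternative. Mass 34 follows production, most cleanly early in illumination, whereas mass 32 mixes production and consumption.

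Provided the electrode works, a difference in any treatment means you should purge every sample and rank the seed sources on net yield.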